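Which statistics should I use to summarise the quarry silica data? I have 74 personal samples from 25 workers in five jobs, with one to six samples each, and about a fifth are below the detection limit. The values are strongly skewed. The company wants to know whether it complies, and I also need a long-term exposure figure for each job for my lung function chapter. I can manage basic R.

Use a lognormal mixed model, with job as a fixed effect, worker as a random effect and non-detects treated as left-censored rather than substituted. In R, brms handles this with cens(). Report each job's geometric mean and geometric standard deviation. If the latter reaches about 2.5, or one worker's results are consistently high, review the grouping and resample, since a job average can understate an individual's exposure.

For compliance, compare each job's 95th percentile of eight-hour exposures with the limit. EN 689 requires its 70% upper confidence limit to fall below the limit, with at least six samples per group. The free Expostats website is an easier route and handles non-detects.

For lung function, use the arithmetic mean, because it reflects cumulative dose. Calculate exp(log-scale mean + half the total log-scale variance), including both between-worker and within-worker variance. Multiply by years in each job and sum for each worker, noting that past exposures may have been higher.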